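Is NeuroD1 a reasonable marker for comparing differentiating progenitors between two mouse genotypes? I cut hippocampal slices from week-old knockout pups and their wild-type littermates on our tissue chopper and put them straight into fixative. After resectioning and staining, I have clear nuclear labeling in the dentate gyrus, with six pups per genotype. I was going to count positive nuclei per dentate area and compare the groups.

Yes, go ahead with the NeuroD1 counts. The marker becomes misleading when people measure its bulk mRNA in slices kept in culture, where the level can hold for two weeks while granule cell production falls by about 90%. Your slices went directly into fixative, so they show the cells as they were in the animal, where NeuroD1 is a sound marker of differentiating progenitors. Count blind to genotype at matched anatomical levels, divide by dentate area, and compare the groups using one average per pup.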